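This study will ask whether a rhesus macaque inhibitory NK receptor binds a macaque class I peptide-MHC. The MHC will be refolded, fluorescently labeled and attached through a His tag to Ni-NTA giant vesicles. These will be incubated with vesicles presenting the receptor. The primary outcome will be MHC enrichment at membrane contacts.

Similarly prepared human and mouse complexes accumulate at vesicle contacts without receptors, so enrichment alone will not establish binding. We will first image macaque MHC vesicles by themselves at the study loading. The score will be contact intensity divided by both free-membrane intensities summed. Scores above both a lipid dye and CD58-only vesicles will indicate self-binding. Absent that, analysis proceeds unchanged. Otherwise, only contacts with separately dyed receptor vesicles will count, and we will use the batch if their scores clearly exceed those obtained with receptor-free partners.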